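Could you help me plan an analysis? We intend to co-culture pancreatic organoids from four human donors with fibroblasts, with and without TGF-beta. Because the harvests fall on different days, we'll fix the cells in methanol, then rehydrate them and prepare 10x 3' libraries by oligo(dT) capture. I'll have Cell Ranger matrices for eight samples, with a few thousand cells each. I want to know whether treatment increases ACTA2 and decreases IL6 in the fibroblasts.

You can use the standard gene counts for this. Fixed human co-cultures do need extra attention when they are profiled with 10x Flex, where several gene-specific probes are summed and one can provide nearly the whole signal. Your libraries will be made by oligo(dT) capture of poly(A) tails. There are no gene-specific probes, so there is nothing to compare, drop or average at that level, and methanol fixation does not change this.

Here is how I would proceed.

1. Process each donor's treated and untreated samples together, so that library batch is not confused with treatment.
2. Load the filtered gene matrices. Review total counts, detected genes and mitochondrial fraction for each sample, and remove damaged cells and likely doublets. Look at ambient RNA too, since fixation and rehydration can release some.
3. Normalize and cluster the cells. Identify fibroblasts with several markers, such as COL1A2, DCN and LUM, and epithelium with EPCAM and KRT19. Leave ACTA2 and IL6 out of the definition, because selecting on your outcomes would bias the comparison.
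4. Add up the raw gene counts across fibroblasts within each sample. This gives eight profiles and makes the donor the unit of replication. Check that each profile has enough cells behind it.
5. Analyze those integer counts in edgeR or DESeq2, with the usual library-size normalization and a design containing donor and treatment. The donor term accounts for baseline differences between lines.
6. Extract the treatment fold change for each gene, with its uncertainty and adjusted p-value. Plot the four donor pairs so that you can see whether the direction is consistent.
7. View both genes across individual fibroblasts to see whether the response is broad or concentrated in a subset.

Go ahead with the ordinary gene matrix, and base your conclusions about ACTA2 and IL6 on the paired comparison.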